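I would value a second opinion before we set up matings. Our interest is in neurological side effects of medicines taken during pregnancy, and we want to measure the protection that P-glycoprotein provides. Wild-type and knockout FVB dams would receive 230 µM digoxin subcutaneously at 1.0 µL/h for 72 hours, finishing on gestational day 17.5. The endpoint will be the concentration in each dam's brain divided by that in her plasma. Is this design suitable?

Yes. Digoxin misleads in late-pregnant FVB mice when its fetal-to-maternal ratio is used to judge the placental pump, since deleting P-glycoprotein hardly affects that number. That job calls for paclitaxel. Your endpoint is the mother's brain, where digoxin responds strongly in these very mice, with a ratio roughly forty times higher in knockouts.

Implant the pumps on day 14.5 and collect brain and plasma together on day 17.5. Calculate each dam's ratio, then express protection as the knockout mean over the wild-type mean. Go ahead with digoxin as designed.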